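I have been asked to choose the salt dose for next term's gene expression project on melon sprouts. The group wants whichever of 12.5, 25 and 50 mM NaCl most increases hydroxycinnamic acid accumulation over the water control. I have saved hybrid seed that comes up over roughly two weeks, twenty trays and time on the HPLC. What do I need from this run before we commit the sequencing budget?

Each HPLC value will be an average, weighted by mass, of whichever sprouts I put in the tube. With this seed, some will be ready about a week after the others. Late melon sprouts average around four times the hydroxycinnamic acids of early ones at the same visible stage, even in water. That generally outweighs mild salt's effect.

Salt can also make more sprouts late. If I combined each tray's harvests, my winning dose might simply be the one that delays the most seedlings, and we would spend the budget chasing an induction that never occurred. I could also miss a real rise confined to one cohort.

So I will keep two samples per tray. That approach hasn't been tested side by side with pooling, and it means forty samples, but our decision depends on changes within comparable sprouts.

First, I will sow five trays at each dose, including zero, at 20 °C with 12 hours of light a day.

Second, I will schedule picks for days 6 and 14 after sowing at 0 and 12.5 mM, days 7 and 15 at 25 mM, and days 7 and 16 at 50 mM. These are starting dates, and I will take only sprouts with fully expanded cotyledons.

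Third, I will count, weigh, dry and assay each pick by itself, expressing individual acids per unit dry mass.

Fourth, I will fit dose, cohort and their interaction, with tray as a random effect because two picks share it. Early salted sprouts get compared with early controls, and late with late.

Finally, I will tabulate each cohort's share and harvest day beside its response. I will recommend the dose with the largest clear rise within a cohort, and name that cohort as the one to sequence. If no dose gives a clear rise, I will advise holding the budget.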